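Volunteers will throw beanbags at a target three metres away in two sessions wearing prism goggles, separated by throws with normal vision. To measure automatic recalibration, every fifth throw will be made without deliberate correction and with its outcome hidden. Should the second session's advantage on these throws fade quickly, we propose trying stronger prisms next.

This treats suppressing a process as removing it, although what remains can change a result's meaning. In yeast, deleting the regulator securin delays chromosome separation, whereas degrading it can hasten separation, probably because some survives.

Here the survivor would be deliberate correction, recalled early in session two. In cursor tasks, it probably contaminates interleaved probes and mimics faster implicit relearning. I suspect the same of throwing, and stronger prisms could enlarge the false advantage.

Keep the prisms, and have a group report their aim before every throw. Subtract aim from throw direction, and close each session with a block of uncorrected throws without feedback. A real advantage should survive this change. Normal feedback may also dampen later adaptation, as it does with cursors, so judge any decline against newcomers given equal normal throwing practice.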